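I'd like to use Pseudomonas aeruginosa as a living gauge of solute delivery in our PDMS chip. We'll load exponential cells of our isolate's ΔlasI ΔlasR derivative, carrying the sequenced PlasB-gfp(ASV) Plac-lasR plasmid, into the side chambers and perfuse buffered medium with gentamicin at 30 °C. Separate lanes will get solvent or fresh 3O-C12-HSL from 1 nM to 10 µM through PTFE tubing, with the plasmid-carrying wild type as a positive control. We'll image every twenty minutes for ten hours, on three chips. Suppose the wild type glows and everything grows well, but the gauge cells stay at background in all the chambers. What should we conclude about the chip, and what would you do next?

You couldn't yet conclude that the chip fails to deliver solute. The wild type makes its own signal and has its own LasR, so its glow shows that the reporter, oxygen supply and imaging are adequate. It doesn't show that your mutant can respond to added signal using plasmid-encoded LasR.

A working gauge should respond at roughly tens of nanomolar, so darkness at 10 µM requires a loss of several hundredfold or more. Slow diffusion won't do that, since a molecule this size crosses a 100 µm chamber in under a minute, and good growth suggests that medium is arriving. Lactone hydrolysis takes hours near neutral pH, leaving plenty at the top dose. Efflux or enzymatic breakdown could shift the threshold, but would probably not erase the whole series, especially early, when cells are few.

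Absorption into PDMS could be large enough. The signal is hydrophobic, and a channel holding tens of nanolitres sits beside thousands of times that volume of polymer. Still, stripping over 99% for ten hours would need slow flow or strong partitioning, and I would more readily expect a delayed response with the highest dose glowing near the inlet. Uniform darkness therefore tilts me modestly towards an unresponsive gauge, perhaps through poor LasR expression or a secondary change in the derivative, neither of which plasmid sequencing excludes. Findings on whether Plac-lasR falls short in this species vary from lab to lab.

Before running another chip, put the same gauge culture in glass tubes with the same medium and dose series at 30 °C, and include tubes given dilutions of filtered effluent from the 10 µM lane. If fresh signal leaves them dark, fix the strain, because the chip hasn't been tested. If fresh signal works and effluent doesn't, the flow path is removing this compound, which says little about hydrophilic solutes. If both work, signal is crossing the chip and the fault lies within the chambers.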